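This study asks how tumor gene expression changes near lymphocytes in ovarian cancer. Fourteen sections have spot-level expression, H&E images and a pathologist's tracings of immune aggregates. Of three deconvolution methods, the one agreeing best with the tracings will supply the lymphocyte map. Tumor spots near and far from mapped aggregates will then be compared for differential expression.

**Rationale.** Tracings may omit entire aggregates. Selecting by agreement could reward a method that misses them too, placing their neighbors in the distant group and weakening expression differences. Label review will therefore precede selection.

**Review.** From all sections and methods, we will pool untraced spots with estimates above that section's third quartile plus 1.5 interquartile ranges. Controls will comprise an equal number of random other spots and a sample of traced spots. An independent pathologist will rate infiltration from 1 to 3 on spot-sized crops in random order, unaware of their source or estimates. Grade 3 will count as positive.

**Interpretation.** We will infer omissions if candidates exceed random controls in a one-sided rank-sum test and have grades similar to traced controls. Only individually reviewed spots may be relabeled.

**Downstream analysis.** Methods will be ranked under original labels, corrected labels and exclusion of disputed spots. If the winner varies, selection is unresolved, and we will report differential expression under each contender. Aggregates missed by every method may still contaminate the distant group.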